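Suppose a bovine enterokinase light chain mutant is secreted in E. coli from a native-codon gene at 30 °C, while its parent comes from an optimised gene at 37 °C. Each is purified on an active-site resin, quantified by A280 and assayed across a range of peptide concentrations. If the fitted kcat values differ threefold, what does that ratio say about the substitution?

Begin with the rate law, v = Vmax[S]/(Km + [S]). If a fraction f of total enzyme E is active and the rest is inert, Vmax = kcat × f × E. Dividing by the A280 concentration gives f × kcat, so:

Observed ratio = true kcat ratio × f(mutant)/f(parent).

Resin binding does not guarantee equal fractions after elution. Titrating active sites measures f × E and removes that term.

Next, at low substrate, v ≈ (Vmax/Km)[S]. Poorly saturated curves therefore let fitted kcat and Km drift together, which titration cannot repair. Their quotient is better determined, although it still contains f.

Preparations of this enzyme made with different codons or temperatures can differ severalfold in apparent kcat without any mutation. The algebra does not tell us whether active fraction or batch variation and fitting is responsible.

So match coding background, temperature, host, induction and purification. Replicate the preparations, compare kcat/Km and titrate where possible. Repeat the pair under a second condition, because even matched ratios can reverse. Until then, do not assign the threefold difference to the substitution.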